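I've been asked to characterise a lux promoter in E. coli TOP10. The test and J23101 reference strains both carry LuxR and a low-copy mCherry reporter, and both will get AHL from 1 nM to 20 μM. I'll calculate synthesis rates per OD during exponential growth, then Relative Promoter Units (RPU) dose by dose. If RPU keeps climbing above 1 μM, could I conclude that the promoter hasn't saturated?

The obvious objection is unequal cell density, but the rates are already per OD.

What bothers me more is that every dose gets its own denominator, itself exposed to that dose. A quotient can't tell me which of its halves moved, and a sinking comparator makes a constant sample look better and better. Immunologists run into this when knockout B cells slow the wild-type cells sharing their mouse: much of the apparent knockout advantage can be the neighbours' loss.

My wild-type neighbour is J23101. If it fades as AHL rises, a promoter that has levelled off will seem to keep climbing, and I'd report too high a maximum and too wide a working range.

So no, I couldn't conclude that. LuxR with AHL can repress J23101, detectably between 10 nM and 1 μM and by about 78% at my top dose. The evidence is limited and the mechanism unknown, so I won't borrow that figure as a correction. I'll keep LuxR in the reference to match the burden, give it solvent alone, and use that single denominator throughout. The dosed reference wells will go on a separate plot, purely to show how much repression I have.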